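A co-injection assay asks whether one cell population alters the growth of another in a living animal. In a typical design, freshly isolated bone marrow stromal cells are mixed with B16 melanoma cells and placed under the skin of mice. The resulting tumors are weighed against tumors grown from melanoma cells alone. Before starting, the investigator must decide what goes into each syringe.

Begin near one stromal cell per ten tumor cells, which reduces growth. A generous dose can hide this effect: equal numbers suppress only slightly, and two per tumor cell give tumors resembling controls. Because results differ between labs, check the pattern by injecting one preparation at 0.1 and 2 stromal cells per tumor cell, alongside tumor-only controls, with the tumor dose fixed. Weigh at about two weeks. Smaller tumors at 0.1 than in both other groups confirm it. Whenever a high ratio shows nothing, lower the stromal dose before calling the cells inactive.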